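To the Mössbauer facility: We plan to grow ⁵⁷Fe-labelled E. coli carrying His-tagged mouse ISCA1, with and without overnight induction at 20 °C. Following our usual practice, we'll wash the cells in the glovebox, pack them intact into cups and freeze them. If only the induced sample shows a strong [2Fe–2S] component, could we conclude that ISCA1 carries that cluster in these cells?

Reply: We always ask whether routine protective handling could itself lose the material of interest, because the spectrum would then describe only what remained. ISCA1 in a glovebox raises that question. Unlike ISCA2, it can precipitate during anaerobic purification while keeping its cluster in air. The effect is unexplained and the evidence mixed, so anyone isolating it should compare both atmospheres, starting with spectra.

However, that loss requires a purification, and your cells stay intact. All their ISCA1 goes into the cup. With the uninduced culture accounting for host iron, your result would support [2Fe–2S] on ISCA1 in E. coli, though not necessarily in mouse mitochondria. Please pack the cells as you normally do and send both cups frozen.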